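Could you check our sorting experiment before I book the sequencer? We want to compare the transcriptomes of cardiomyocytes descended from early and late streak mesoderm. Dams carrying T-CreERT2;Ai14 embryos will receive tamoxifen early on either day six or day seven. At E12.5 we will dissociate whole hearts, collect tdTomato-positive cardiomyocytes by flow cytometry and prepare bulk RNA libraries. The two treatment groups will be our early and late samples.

Obtain your early sample with Foxa2-CreERT2, induced at E6 plus 21 hours, because this driver marks ventricular progenitors and spares atrial ones. Trim away the outflow tract and adjoining tissue before dissociation, since outflow, endodermal and axial derivatives also label. Only around a tenth of ventricular muscle will be positive, and some hearts will have none, so plan to pool.

Your proposed early libraries would contain both cohorts. Tamoxifen keeps working for 24 hours or longer, while T expression climbs. Later progenitors end up roughly three times as likely to be marked, and the sorter cannot distinguish them because reporter brightness does not record when recombination happened. Advancing treatment to day five would sacrifice yield without guaranteeing purity.

Keep T-CreERT2 for the late sample, delaying treatment until ventricular label largely disappears. Try E7 plus 7 hours after a two-hour mating. Support for these timings is modest, so first section E12.5 hearts from both lines and measure the positive share of each chamber's myocardium. Remember that your expression differences will also reflect chamber identity.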